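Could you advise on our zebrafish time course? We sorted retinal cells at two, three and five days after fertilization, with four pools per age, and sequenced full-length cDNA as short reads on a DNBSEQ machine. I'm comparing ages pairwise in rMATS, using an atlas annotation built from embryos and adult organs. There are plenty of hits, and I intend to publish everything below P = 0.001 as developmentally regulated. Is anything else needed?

Verify both paths of every hit separately before publishing. Pool the ages and require split reads across each defining junction, which means all three for a cassette exon. Matching whole paths to retinal long reads is better still.

rMATS generates candidates from your atlas, so isoforms missing from retina can inflate the list with absent structures, and some may pass your cutoff. Rerun the same alignments with isoforms supported at any age to see which hits depend on the atlas, but keep those that verify, because real events are gained too. Confirm key hits by RT-PCR, as this screen remains unvalidated.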